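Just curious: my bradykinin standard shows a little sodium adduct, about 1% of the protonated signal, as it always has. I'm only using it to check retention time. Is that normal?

Yes, that's normal. A sodium adduct at about 1% is routine in electrospray, usually from traces of sodium in glassware, solvents or the standard itself.

It forms in the source, so it won't affect your retention time check. Keep using the protonated ion, usually 2+ at m/z 530.79, and carry on as you are.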